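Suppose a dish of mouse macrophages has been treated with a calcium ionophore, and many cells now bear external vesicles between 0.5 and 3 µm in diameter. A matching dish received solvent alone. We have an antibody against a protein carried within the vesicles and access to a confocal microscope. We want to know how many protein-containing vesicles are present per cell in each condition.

Let N be the true number per cell at fixation. To be counted, a vesicle must both stay attached and admit antibody. If a fraction r stays, and a fraction a of those becomes labeled, the observed count is C = N × r × a. Neither fraction exceeds one, so C is a lower bound on N.

Detergent raises a but lowers r, probably because aldehydes fix lipids poorly and each vesicle is already separated from its cell by membrane. Attachment can fail at a mere 0.01% SDS with 0.004% Triton X-100. The customary 0.1% Triton can thus make r very small. We need the least detergent that gives internal signal, which leads to this procedure.

1. Fix for 45 minutes at 37 °C in PBS with 4% paraformaldehyde. Rinse gently and count vesicles per cell in transmitted light.
2. Combine 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton, making 0.0015% SDS and 0.0006% Triton.
3. Apply this for 8 minutes at room temperature. Wash once with PBS, without shaking or pipetting onto the cells.
4. Block in 5% serum and give each antibody, primary then secondary, one hour. Exclude detergent from these solutions and their washes, and treat both dishes alike.
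5. Obtain C from confocal stacks, counting labeled bodies above 0.5 µm without DAPI-stained fragments. Record the proportion of cells bearing vesicles too, since cells do not secrete in step.
6. Repeat the transmitted-light count and divide it by the first to estimate r.

Expect r to be around one half even now. That value and the recipe rest on approximate evidence from one cell line and marker, and a remains unknown. If signal does not exceed isotype and no-detergent controls, increase the detergents slightly, keeping well short of the detaching mixture.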